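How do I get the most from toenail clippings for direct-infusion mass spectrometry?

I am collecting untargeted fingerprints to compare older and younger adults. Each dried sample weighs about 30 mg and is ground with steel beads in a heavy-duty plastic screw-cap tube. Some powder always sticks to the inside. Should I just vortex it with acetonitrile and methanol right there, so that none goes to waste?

Let the stuck powder go. Grinding roughens the plastic, heavy-duty or otherwise, and your solvents would wash contaminants out of that surface. With direct infusion, they all compete with your analytes for charge at once, and subtracting a blank cannot recover the lost signal.

Instead, tap the loose, dry powder into a new, preweighed tube, holding back the beads. Don't scrape the old tube or rinse it into your sample. Weigh again before adding solvent, and report intensity divided by the powder mass you collected. That corrects for whatever stayed behind.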